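Disk screening can reveal resistant minorities in a bacterial culture, which grow as colonies in the clear zone around an antibiotic. With some bacteria that degrade meropenem, the zone is empty at 20 hours but contains colonies at 40. The overnight reading suits vigorous growth and misses the stragglers.

More generally, an observation made at one time cannot distinguish "never" from "not yet". Consider a case from blood physiology.

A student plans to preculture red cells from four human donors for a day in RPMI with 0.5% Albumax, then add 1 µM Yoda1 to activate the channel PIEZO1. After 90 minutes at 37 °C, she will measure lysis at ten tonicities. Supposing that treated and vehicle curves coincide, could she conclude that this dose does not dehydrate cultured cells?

Her conclusion would rest on one early look, when a gradual change could still be too small to see. Coincident curves are her empty zone, and 90 minutes is her overnight reading. She would report inability in cells that are merely slow.

The length of the wait cannot be deduced from the analogy. This dose shifts fragility within 30 minutes in saline with 2 mM calcium. In RPMI/Albumax, the curves overlap through roughly 3 hours and separate at about 6. The probable reason is RPMI's lower calcium, 0.42 mM, which would limit the potassium loss that draws water out.

She should therefore sample at 0.5, 3, 6 and 24 hours, with donor-matched vehicle throughout, and include the 30-minute saline treatment. An early shift in saline alone would show that the drug and assay work. She should then judge dehydration in medium from the 6- and 24-hour curves, looking for displacement toward lower tonicity.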